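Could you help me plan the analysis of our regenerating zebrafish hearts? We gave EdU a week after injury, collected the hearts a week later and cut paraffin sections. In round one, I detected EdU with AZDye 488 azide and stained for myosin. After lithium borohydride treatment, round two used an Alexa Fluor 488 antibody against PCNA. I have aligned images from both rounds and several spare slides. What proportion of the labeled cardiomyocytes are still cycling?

You will need those spare slides. Borohydride bleaches Alexa Fluor 488 on antibodies, but clicked AZDye 488 can stay bright through repeated treatments. Your PCNA image probably includes EdU, so nearly every labeled nucleus could score as cycling. PCNA signal in EdU-negative nuclei shows only that the antibody works.

1. On an adjacent section, detect PCNA in a well-separated channel, such as far-red. Once you have clicked, keep green for EdU alone.
2. If PCNA must be green, image it first. Bleach with 1 mg/mL lithium borohydride for 15 minutes, confirm that the signal is gone, and then click. The earlier bleach will not noticeably impair EdU detection.
3. Run another section through the same procedure without the PCNA antibody. The share of EdU-positive nuclei exceeding your PCNA threshold estimates the false-positive rate.

The evidence for persistence is qualitative and comes from mouse paraffin sections, so check your hearts by imaging a clicked, bleached slide at your PCNA settings. Unless that shows EdU was removed, your current overlap demonstrates neither continued cycling nor exit.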